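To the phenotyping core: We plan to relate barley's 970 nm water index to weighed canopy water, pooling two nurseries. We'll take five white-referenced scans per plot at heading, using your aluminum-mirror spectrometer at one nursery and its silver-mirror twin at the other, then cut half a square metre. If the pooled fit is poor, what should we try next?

Reply: Your equipment changes between groups but never within them, so its contribution won't appear in the scatter of repeats. Protein simulators face this when reruns of one molecule agree on the best physical model, though another molecule would change the ranking. Here, two sets of mirrors could split one good relationship into two displaced lines, and you might discard a useful index.

In wheat, differing optics can offset this index despite white referencing. We suspect the same in barley, but can't predict the sign. Scan the same wet and dry plots simultaneously with both units, matching geometry, panel and smoothing. Remove the mean difference from one unit's values, or use Deming regression if it trends. Check the correction on unused plots, then refit.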